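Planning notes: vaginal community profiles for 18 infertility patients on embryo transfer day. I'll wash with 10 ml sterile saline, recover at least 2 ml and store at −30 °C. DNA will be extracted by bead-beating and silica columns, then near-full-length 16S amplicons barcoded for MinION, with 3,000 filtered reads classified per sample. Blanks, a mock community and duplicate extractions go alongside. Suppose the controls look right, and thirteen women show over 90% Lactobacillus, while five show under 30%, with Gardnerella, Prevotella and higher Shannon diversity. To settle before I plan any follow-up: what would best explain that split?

The comparison is between women sampled and processed in the same way, so a technical explanation must act very differently on five of them. It must also be large. Moving from over 90% to under 30% Lactobacillus changes its ratio to other bacteria more than twentyfold.

Saline washing could recover a different mix from swabbing, favouring loose cells over adherent biofilm. That bias need not cancel exactly, since Gardnerella-rich communities form biofilms and mucus differs between women. However, lavage also collects shed epithelial cells with their attached bacteria, and both methods sample largely the same community. Modest shifts are plausible, but a twentyfold distortion confined to five women is not. Poor biofilm recovery would also tend to understate Gardnerella and narrow the split. Variable recovery volume mainly changes DNA yield, with little effect on proportions.

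The controls differ from the samples too, because a mock community may lack vaginal taxa and their mucus matrix. It could look right while the primers under-amplify Gardnerella, but this would again hide some of the contrast. Contamination of low-yield washes is unlikely to explain it, given satisfactory blanks and a coherent set of vaginal anaerobes. Agreement between duplicate extractions argues against erratic lysis, and sampling error at 3,000 reads is under two percentage points.

The best explanation is a real difference in vaginal community type. Thirteen women have Lactobacillus-dominated communities, while five have diverse, anaerobe-rich communities of the kind associated with bacterial vaginosis, often called community state type IV. Five of eighteen is an unremarkable frequency, and higher Shannon diversity follows naturally from the loss of one dominant taxon. Follow-up can proceed on that basis, using Nugent scoring or clinical assessment if a diagnosis is needed. The profiles alone do not establish why the women differ or whether implantation is affected.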